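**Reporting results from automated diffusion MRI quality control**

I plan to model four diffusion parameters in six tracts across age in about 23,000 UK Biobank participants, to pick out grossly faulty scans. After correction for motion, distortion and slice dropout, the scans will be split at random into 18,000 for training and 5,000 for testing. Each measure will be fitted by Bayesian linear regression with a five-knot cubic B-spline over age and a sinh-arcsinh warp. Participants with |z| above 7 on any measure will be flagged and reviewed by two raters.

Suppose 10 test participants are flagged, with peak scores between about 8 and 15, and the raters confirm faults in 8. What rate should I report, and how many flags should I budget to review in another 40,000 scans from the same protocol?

I start with what this kind of normative model assumes: a large, mostly sound population whose measures vary smoothly with age, with departures from normality that a warp can absorb. Tract summaries from 18,000 middle-aged and older adults on a harmonised protocol fit that well.

Could ordinary tails produce the flags? With 24 measures in 5,000 people, there are 120,000 scores, and Gaussian chance would yield essentially none beyond 7. Real tails are heavier, and unusual anatomy could explain the two unconfirmed flags, but the raters found faults in eight. Either way, the workload comes from the observed count and needs no Gaussian assumption.

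Could faulty training scans stretch the warp and hide other faults? Some compression is possible, but contamination of roughly a few per thousand evidently leaves gross failures scoring 8 to 15. Milder faults, including those partly repaired by preprocessing, may pass. That limits claims about total fault prevalence, but leaves the detection yield intact. The random split also makes the test set a fair guide to comparable scans.

I would report a flag rate of 0.20% (10 of 5,000, 95% interval about 0.10–0.37%) and a confirmed gross-fault detection rate of 0.16% (8 of 5,000, about 0.07–0.32%), with 8 of 10 flags confirmed. For another 40,000 scans processed with the same pipeline and fitted model, I would expect about 80 flags, around 64 of them real faults. Sampling uncertainty gives roughly 35–150 flags, so I'd plan for 80 and allow capacity for 150 per rater.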